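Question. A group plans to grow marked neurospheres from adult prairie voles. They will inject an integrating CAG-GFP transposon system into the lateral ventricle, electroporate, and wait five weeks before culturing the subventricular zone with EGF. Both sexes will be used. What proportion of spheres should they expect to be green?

Model answer. The label must reach its targets through an intermediate compartment. Such routes can leave many cells untouched, so their contribution is undercounted. Giving a nursing mouse doxycycline, for example, activates a lineage label in too few of her pups' cells, probably because milk delivers it poorly.

Here the ventricle may similarly fail to supply the sphere founders, leaving abundant but unmarked cultures.

I would suspect almost none will be green. In adult mice, this route mainly labels the ependymal layer, giving transient 5–10-cell clusters and essentially no labelled spheres, even after eight weeks. Voles need checking, so pilot about three, verify delivery in parallel sections, and count only full-sized spheres that passage. If none is green, change methods: transfect sphere cells directly for culture questions, or use tamoxifen in GFAP-CreERT2 reporter mice if tracing matters more than species.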